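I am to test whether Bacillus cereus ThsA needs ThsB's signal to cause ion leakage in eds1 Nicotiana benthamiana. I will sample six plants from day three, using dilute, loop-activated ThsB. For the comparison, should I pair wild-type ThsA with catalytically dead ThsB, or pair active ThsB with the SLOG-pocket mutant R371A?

The second option alters the very machine whose output I am reading, and shared parts make such changes spill over. I think of simulated neural networks, where scrambling connections to erase learning probably also upsets the inhibition that steadies firing.

ThsA seems to have its own restraint, housed in the sensing domain. R371A is known to kill these leaves without ThsB, so my control would leak ions and I might declare the signal unnecessary.

I will use dead ThsB, with inactive ThsA N112A to define background leakage. Choosing another pocket residue is no escape, since other substitutions also raise activity. Any such mutant stays a suspected gain of function until I have expressed it alone in these plants and compared its 40-hour NAD+ with unstimulated wild type at matching protein levels.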